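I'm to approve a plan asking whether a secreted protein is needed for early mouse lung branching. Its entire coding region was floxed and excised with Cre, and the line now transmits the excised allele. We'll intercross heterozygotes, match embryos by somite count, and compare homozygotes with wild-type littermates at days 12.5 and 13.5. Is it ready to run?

The usual worry is that delayed embryos mimic a branching defect, but somite matching covers that.

A normal-looking Cre-made mutant does make me pause, since a deletion performed cell by cell can leave survivors that sustain the tissue. That probably explains how early Shh-Cre can hide a Wnt5a phenotype that later Sox9-Cre uncovers. Labs report mixed results there, so conditional negatives need their deletion checked before anyone says "dispensable".

But escape requires an intact allele in the embryo to begin with. These homozygotes inherit the deletion from both parents, so none of their cells has one.

I'll approve the plan as written. We'll genotype, score angles and spacing blind, and report the fraction affected. Normal lungs would mean that the embryo's own gene isn't required for those traits at those stages.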